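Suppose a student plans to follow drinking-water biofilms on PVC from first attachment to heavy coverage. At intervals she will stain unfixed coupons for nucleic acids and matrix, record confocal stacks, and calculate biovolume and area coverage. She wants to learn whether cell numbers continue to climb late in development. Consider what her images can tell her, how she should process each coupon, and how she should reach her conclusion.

Fluorescence in these stacks comes mostly from matrix, and biovolume and coverage can fail to reflect high cell numbers.

**1. Would a flat biovolume curve show that the population had stopped growing?**

No. Biovolume can register early growth yet miss later increases, when large clusters may look hollow. This is known from one chloraminated supply, and how widely it applies is unsettled.

**2. What should she do with each coupon?**

She should split it and image one part. She sonicates the remainder for 3 minutes in 50 mL of filtered, dechlorinated tap water, scrapes it and rinses with 10 mL. The scraper gets 1 minute of sonication in 5 mL. From the pooled liquid she obtains intracellular ATP and flow-cytometric total and intact counts, all per area.

**3. If stronger, longer staining brightens dark cores while a buffer control stays dark, can she conclude from images alone?**

No. That would show incomplete staining, but matrix might also be lagging behind the cells. She should decide whether numbers are climbing from counts and ATP.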